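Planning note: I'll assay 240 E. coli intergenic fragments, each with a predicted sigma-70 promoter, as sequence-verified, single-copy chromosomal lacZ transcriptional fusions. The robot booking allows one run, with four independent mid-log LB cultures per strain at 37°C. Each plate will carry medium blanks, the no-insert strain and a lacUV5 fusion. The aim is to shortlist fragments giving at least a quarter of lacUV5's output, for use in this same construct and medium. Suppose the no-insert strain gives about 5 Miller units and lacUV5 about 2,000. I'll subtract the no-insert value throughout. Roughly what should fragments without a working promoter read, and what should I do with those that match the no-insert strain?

We start with what a fragment lacking a promoter leaves us: the same reporter, ribosome binding site and chromosomal surroundings as the no-insert strain. We therefore expect about 5 Miller units, or about zero after subtraction, with some slightly negative values from noise. An insert can alter readthrough or transcript stability, and AT-rich intergenic DNA can support weak incidental initiation, so readings in the tens would not surprise us either.

Now we put the cutoff on the same scale. A quarter of the corrected lacUV5 output is about 500 units, a hundred times background. We may struggle to distinguish a very weak promoter from none, but both fall far below that line, and even a twofold error in background moves a corrected value by only about 1% of the cutoff.

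Could a fragment we want still read 5? It might contain a real promoter that is repressed in LB, needs an absent activator or points away from lacZ. That would matter if we were judging the predictions, but we are choosing parts for this same construct and medium, where it would be equally silent under these growth conditions. Sequence verification deals with wrong or mutated inserts, and single-copy integration removes plasmid copy number variation.

That leaves assay failure in our only run. Bad substrate or failed permeabilization across a plate would show in its lacUV5 control, while contaminated medium would show in the blanks. A missed well could hide a strong promoter once, but it would stand out against the other three cultures.

There is thus little risk that a fragment matching the no-insert strain is one we need. We record those as having no detectable activity under these conditions, leave them off the shortlist without retesting, and run the screen as planned.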